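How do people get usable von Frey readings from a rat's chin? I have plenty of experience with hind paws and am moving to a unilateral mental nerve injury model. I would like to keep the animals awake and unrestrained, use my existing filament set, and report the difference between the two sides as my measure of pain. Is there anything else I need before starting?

You need biscuits and probably heavier filaments. Rats chase a filament near the face, so train them for about 12 days to rear and eat continuously from your fingers, which presents the chin. Expect thresholds around 16–32 g while they eat. A paw set ending at 15 g falls short, so extend it to 40 g.

Change your outcome too. The healthy side can become less responsive after surgery, mimicking hypersensitivity opposite. Judge each side against its preoperative value and shams. These observations come from a single laboratory, so check them in your own animals.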